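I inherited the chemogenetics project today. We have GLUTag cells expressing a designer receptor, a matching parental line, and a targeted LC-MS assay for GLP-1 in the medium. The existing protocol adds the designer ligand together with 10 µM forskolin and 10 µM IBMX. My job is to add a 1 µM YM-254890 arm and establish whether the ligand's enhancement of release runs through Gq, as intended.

What catches my eye is that YM and forskolin/IBMX would share a well. In this line, YM cuts forskolin/IBMX-driven release with no designer receptor present. The mass spectrometer would faithfully report that loss, and I might credit it to blocking our construct. Going down to 100 nM would leave the problem in place, and I can't trust forskolin alone either.

I'll drive release with 300 nM PMA for two hours. This phorbol ester acts on protein kinase C, below Gq, and should give roughly fourfold secretion that survives YM.

Each line needs buffer, PMA, and PMA plus ligand, all after 15–30 minutes with either vehicle or YM. I'll use the lowest YM dose that nearly abolishes the ligand's calcium signal, starting my titration around 100 nM.

Before booking the full instrument run, I need to see that PMA alone holds up under YM and that the ligand still adds something. Then I'll compute 100 × (PMA plus ligand / PMA alone − 1) for each pretreatment. If YM shrinks that value across independent experiments, Gq is implicated.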